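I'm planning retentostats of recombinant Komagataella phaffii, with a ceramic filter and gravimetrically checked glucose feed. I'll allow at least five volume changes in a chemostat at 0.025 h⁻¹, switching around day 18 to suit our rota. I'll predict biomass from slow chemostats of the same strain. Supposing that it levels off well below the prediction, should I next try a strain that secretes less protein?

**Best answer**

Your preparatory stage has a lower limit but no upper one. Organisms go on changing after they meet a readiness criterion, and take those changes into the test. Winter cereal leaves count as hardened by early winter, yet their response to freezing predicts plant survival better after weeks of frost, possibly through membrane changes.

Waiting helps there, but it appears to hurt your yeast. Eighteen days in that chemostat, rather than 12, can nearly double maintenance and reduce viability. Doubled maintenance roughly halves the plateau, so you might discard a good producer.

Try a shorter chemostat first. Five volume changes describes medium washout, whereas adaptation to near-zero growth can still depend on time spent beyond that. Confirm steady state and switch at about seven, or 12 days, moving inoculation to suit the rota. Check for filter leakage too. The cause is unknown and the evidence slim, so compare replicated 12-day and 18-day runs, tracking viability. If duration is responsible, the shorter ones should come closer to your prediction.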